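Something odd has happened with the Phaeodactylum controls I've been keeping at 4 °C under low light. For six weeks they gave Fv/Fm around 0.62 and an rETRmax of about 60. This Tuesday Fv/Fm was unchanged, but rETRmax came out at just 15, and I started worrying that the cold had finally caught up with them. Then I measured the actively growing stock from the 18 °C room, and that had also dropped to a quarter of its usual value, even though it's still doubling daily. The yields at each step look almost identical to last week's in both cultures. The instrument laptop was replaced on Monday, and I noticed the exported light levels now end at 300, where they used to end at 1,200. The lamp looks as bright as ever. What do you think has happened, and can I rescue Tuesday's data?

The new laptop has almost certainly loaded a default or incorrect light calibration table, and Tuesday's data should be recoverable. The software calculates rETR from yield multiplied by the listed irradiance, which usually comes from a stored table. Your top value fell from 1,200 to 300, exactly matching the fall from 60 to 15. Had the light really dropped fourfold, the yields at each step would have risen. They didn't, and the growing stock shows the same change, so nothing here suggests the cold has harmed your controls.

To confirm it, put a quantum sensor at the sample position and run through the same steps, since eyes are poor judges of brightness. The last step should read about 1,200. If you have no sensor, compare the lamp settings and light table with those on the old laptop or in last week's raw file.

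Keep an untouched copy of Tuesday's export, then replace the light values step by step with the correct ones, recalculate rETR from the yields, and refit the curves. Use the same absorptance and photosystem II factors as before, if you applied any. If every step is exactly a quarter of its old value, you can simply multiply rETRmax and Ek by four, which brings your controls back to about 60, while alpha stays the same. Check the intermediate steps first, because two tables may not differ by a constant factor. Fv/Fm needs no correction.

Should the sensor show that the actual output has changed, use the measured values for Tuesday instead, and compare with earlier weeks only over the shared light range.

Before the next run, restore the old configuration or recalibrate, check that step duration and saturating pulse settings also carried over, and run the 18 °C stock as a check. Correct anyone else's files recorded since Monday too, and keep a backup of the calibration alongside your data.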